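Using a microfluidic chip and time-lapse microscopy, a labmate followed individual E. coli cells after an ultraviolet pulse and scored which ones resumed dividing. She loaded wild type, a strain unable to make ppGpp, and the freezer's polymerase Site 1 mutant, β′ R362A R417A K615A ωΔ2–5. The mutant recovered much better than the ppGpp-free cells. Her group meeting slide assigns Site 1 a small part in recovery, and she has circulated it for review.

Each cell recovers using whatever function its polymerase retains, and this polymerase retains most of its guanine pocket. The allele, based on low-resolution structures, chiefly removes phosphate contacts and may still bind ppGpp. Imaging more cells cannot correct the resulting underestimate.

She should rerun the chip with β′ K615A I619A D622A Q623A and intact ω, which removes base recognition and should bring survival close to that of ppGpp-free cells. Before calling any effect small, she should compare radiolabeled ppGpp binding in mutant and wild-type elongation complexes to confirm that binding is lost.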